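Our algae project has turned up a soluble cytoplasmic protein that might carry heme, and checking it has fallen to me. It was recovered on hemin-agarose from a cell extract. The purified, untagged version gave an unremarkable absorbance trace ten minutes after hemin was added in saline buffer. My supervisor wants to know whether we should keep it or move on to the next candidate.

Ten minutes is too early for me to discard it. TANGO2-family proteins can need more than four hours with ferric hemin before a Soret peak shows, and reducing conditions can yield an earlier, taller peak. Whether that applies to this protein is unknown, so I'll check.

I'll incubate 10 µM protein plus equimolar hemin in darkness, both with 5 mM fresh DTT and without, taking hourly spectra for six hours. After subtracting buffer-corrected spectra of each component aged identically, I'll look for growth around 412 nm. Any titration or rejection can wait until then.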